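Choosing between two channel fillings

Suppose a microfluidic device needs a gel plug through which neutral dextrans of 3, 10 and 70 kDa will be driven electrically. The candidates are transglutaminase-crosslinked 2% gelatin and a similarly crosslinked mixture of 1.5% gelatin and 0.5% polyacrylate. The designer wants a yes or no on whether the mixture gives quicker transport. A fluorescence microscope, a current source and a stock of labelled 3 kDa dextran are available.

Run the same tracer through both gels in the working medium, and divide its diffusion-corrected speed by the field in each. Raw speeds at equal current can deceive, because the gels may differ in resistance. Obtain the field from E = IR/L, where I is current, R is measured resistance and L is channel length. Record the front's velocity under the field and for an equal time without it. Apparent mobility is then (v_on − v_off)/E, averaged over three or more channels per filling.

Tracer size becomes a concern when a design depends on how many times faster a large solute travels. A small dextran can put that factor at roughly a third of its value for a large one, although findings vary among laboratories, and such a design calls for checking both sizes locally.

Here the designer needs only the order of the two gels, and the mixture is faster at all three sizes. Use the 3 kDa stock, and select the filling with the higher mobility.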